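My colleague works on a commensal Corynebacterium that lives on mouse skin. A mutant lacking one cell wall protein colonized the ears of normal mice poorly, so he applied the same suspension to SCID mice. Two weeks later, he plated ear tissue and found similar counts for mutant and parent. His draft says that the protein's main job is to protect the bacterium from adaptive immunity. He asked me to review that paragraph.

The paragraph should say only that no difference was detected in SCID mice at this dose. His suspension was chosen to distinguish strains in normal animals. On a more permissive host, it may supply enough bacteria for even a poorly attaching mutant to fill the available space. With a tenth as many, a gap of tenfold or more could appear.

Evidence for such masking is limited, and filling the space is an untested explanation. He should check his own system as follows.

The essential experiment is to apply each strain to SCID ears at the present dose and at one or more tenfold dilutions. He should look for a dose where the strains separate while the parent still colonizes reliably, comfortably above the plating limit. He should then repeat that condition in about ten new mice per group, including the mutant with its gene restored. Every dose belongs in the paper, even if none separates the strains.

To say how much immunity contributes, he must give normal and SCID mice identical doses. Within each host, he should subtract mean log10 mutant counts from mean log10 parent counts, then test the strain-by-host interaction dose by dose. Comparing diluted inocula in SCID mice with his original normal mice cannot measure that contribution. Where the mutant is undetectable, he has only a minimum gap.

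He should also plate normal ears around day three, since a deficit that early precedes adaptive responses. Later antibody measurements may help. Provided the parent elicits antibodies, their absence with the mutant suggests that it never took hold.

If the defect reappears in SCID mice, the protein does something independent of adaptive immunity, possibly alongside an immune role. His original claim becomes credible if the strains remain equivalent near the lowest dose at which the parent colonizes, and the defect in normal mice develops with the adaptive response.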